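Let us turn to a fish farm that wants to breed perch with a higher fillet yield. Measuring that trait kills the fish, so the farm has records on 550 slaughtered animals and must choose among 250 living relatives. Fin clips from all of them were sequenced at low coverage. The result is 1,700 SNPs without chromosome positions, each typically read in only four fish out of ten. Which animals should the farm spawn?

The answer depends partly on how we fill the unread genotypes, and above all on how we judge the filling.

We could conceal known calls and score their recovery as one minus the ratio of two sums: squared imputation errors over squared errors from using the marker mean. With data this sparse, the median score may sit near zero. You might conclude that means will do. Yet means make each fish resemble the stock average, weakening the very relationships we need. A multivariate imputer may preserve a trace of kinship at each locus, and prediction combines all those traces. That explanation is tentative, but the practical point is that the benefit tends to be largest where recovery looks least promising.

Begin by discarding only SNPs more than about 70% unread. Put all 800 fish in one table containing no fillet measurements, and enter marker means provisionally.

Take the SNP with the fewest holes. Using fish actually called there, fit a random forest of 100 regression trees with the remaining SNPs as inputs, and predict the holes. If it says 1.3 copies, leave it at 1.3. Continue through to the SNP with the most holes. That completes one cycle, and you measure its change as sum((new − old)²)/sum(new²). When the change first grows, use the preceding cycle's table. Failing that, end after ten cycles. Expectation maximization is a much quicker substitute if you need one.

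Now hold the contest that counts. Divide the slaughtered fish into folds, predict each fold's fillet yield from the rest by GBLUP, and repeat with new divisions. Give the imputed table and the mean-filled table exactly the same divisions. Compare predictive correlations within strains as well as overall, and do likewise for other traits or marker cutoffs. Choose spawners using the winner.

Experience here comes largely from cereal crops with random gaps, so the farm needs this contest to learn whether its perch benefit at all.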